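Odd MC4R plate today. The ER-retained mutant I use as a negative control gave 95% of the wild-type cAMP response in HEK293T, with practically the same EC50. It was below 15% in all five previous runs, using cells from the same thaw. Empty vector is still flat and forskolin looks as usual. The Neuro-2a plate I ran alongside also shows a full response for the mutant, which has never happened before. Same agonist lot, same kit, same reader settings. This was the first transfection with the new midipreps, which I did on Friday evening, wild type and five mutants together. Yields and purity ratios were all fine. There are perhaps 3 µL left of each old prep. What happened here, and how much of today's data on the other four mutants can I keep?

Most likely the mutant's new midiprep contains wild-type plasmid, through a swap or cross-contamination on Friday. Both cell lines changing together points to the DNA. The matching EC50 favours a swap, although receptor reserve can let modest contamination give a full response.

Keep today's files, but don't use the data for the other four yet. Sequence all six new preps across every mutation site, preferably by whole-plasmid sequencing, and inspect the reads for mixtures. A clean, confirmed swap lets you retain results for verified constructs provisionally, provided the wild type checks out. Any mixture means repeating the experiment.

Before using up the old preps, retransform 1 µL of each. Prepare fresh DNA from single colonies, sequence it and rerun, including the suspect control prep for comparison.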